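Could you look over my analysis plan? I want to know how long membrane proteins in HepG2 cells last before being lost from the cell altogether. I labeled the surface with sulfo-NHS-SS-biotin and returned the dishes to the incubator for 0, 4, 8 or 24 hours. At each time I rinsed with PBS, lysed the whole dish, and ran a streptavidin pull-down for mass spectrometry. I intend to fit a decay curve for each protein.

Streptavidin beads collect tagged proteins from both the surface and the interior. That causes trouble when cells are stripped with MesNa and all remaining label is called internalized. Stripping success is mixed across labs and needs checking in such assays. You only rinsed with PBS, and you want everything that remains, wherever it sits. A surface block would hide proteins you need to count. Go ahead: divide each protein's signal per dish by its time-zero value, fit the decay, and check replicate agreement. Report apparent half-lives, since cells can also cleave the tag.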